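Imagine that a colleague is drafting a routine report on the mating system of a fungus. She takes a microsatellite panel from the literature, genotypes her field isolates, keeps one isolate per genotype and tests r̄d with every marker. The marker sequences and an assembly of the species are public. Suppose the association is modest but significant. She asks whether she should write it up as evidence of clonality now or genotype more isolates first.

Both options should wait for a check on the markers' positions. Her clone correction is sensible, but her test also assumes unlinked loci, and nothing in her procedure establishes that.

Markers published under different names can overlap in a fungal genome. This has been seen in one panel, and how common it is remains unknown, so hers may or may not be affected. Overlapping markers are tightly linked, and treating them as independent is likely to bias r̄d toward clonality. The size of that bias is unsettled. Two markers that share only flanking sequence might contribute very little. More isolates would not remove any such bias, and could simply make her more confident in a misleading result.

She should align the marker sequences to the assembly with blastn and compare the boundaries of the hits. Any that are nested, overlap or lie close together form a group. Markers on separate contigs can stay, although they may still be linked.

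If she finds groups, the first remedy to try is one representative from each. Starting again from the complete isolate table, she should redefine multilocus genotypes with the retained markers, clone-correct, and test r̄d with 999 permutations. Her old list of unique genotypes won't serve, because the shorter panel may distinguish fewer. She should then swap the representatives and rerun those steps.

A changed verdict calls for a control in which she removes an equal number of unrelated markers from the original panel. This helps separate the effect of redundancy from that of having less data. If association persists, she should test within any distinct lineages, since mixing them can also generate it.

My recommendation is to map first and then write. She can keep her result if no groups appear, and call it robust to pruning if the analyses agree. If they conflict, she should report the pruned result and state whether lost power could be responsible.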